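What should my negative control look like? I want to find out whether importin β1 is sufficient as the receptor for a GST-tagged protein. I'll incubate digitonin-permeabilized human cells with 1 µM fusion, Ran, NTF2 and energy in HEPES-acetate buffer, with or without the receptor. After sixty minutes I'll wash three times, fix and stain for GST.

Expecting a blank control assumes that the specimen holds protein only by the route you are testing. But a large surface can retain molecules through sheer numbers of weak interactions. There is a comparable trap in RNA mapping, where some nitrocellulose membranes hold on to free RNA that should pass through, although nobody knows why.

Your surface is what remains of the cytoplasm, so you may well see dark nuclei in a stained cell body. With receptor, the same haze could make real import look unconvincing, and send you hunting for a missing cofactor.

Such haze comes from cargo sticking to the remnants, and 0.01% Triton X-100 in both reactions can suppress it. This seems slightly more effective than 1% BSA, though the benefit hasn't been quantified, and it leaves nuclei able to accumulate cargo and exclude antibodies. Confirm on spare coverslips that an antibody and a dextran of your fusion's size stay outside nuclei after the hour. Should either enter, reduce the Triton or switch to BSA at 10 mg/mL.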